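A weak signal sometimes means only that something else got the larger share.

Bioinformaticians meet this when they judge reconstructed RNA sequences by how many sequencing fragments support them. A correct sequence can finish last because a longer, overlapping one is awarded all the fragments that they have in common.

Plant scientists meet it when they pack Arabidopsis into an iron-free bath to intensify leaf yellowing, and get greener leaves. The symptom probably depends partly on manganese and zinc, now divided among more roots. The mechanisms differ, but each outcome reflects an allocation.

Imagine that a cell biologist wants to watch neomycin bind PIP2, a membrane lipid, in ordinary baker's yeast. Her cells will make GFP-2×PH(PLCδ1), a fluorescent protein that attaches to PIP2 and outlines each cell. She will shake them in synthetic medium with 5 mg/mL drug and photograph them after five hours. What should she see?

Her label and her drug are drawing on one account, and whichever grips less well will be underrepresented. The lipid is being divided up like the fragments or the metals, with the label probably taking precedence. She should see outlines much like those of untreated cells, and might decide that neomycin leaves PIP2 alone, although signaling through that lipid is disturbed.

What helps in yeast, on evidence limited to this drug, is removing some PIP2 first. She should induce myristoylated p110α, an enzyme that consumes it, just enough to reduce labeling partway. The harsher CAAX-anchored form would leave too little to lose. She can then ask whether neomycin erases more outlines in these cells than in cells with an inactive enzyme, and whether the gentle, soluble form makes growth more sensitive to the drug.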